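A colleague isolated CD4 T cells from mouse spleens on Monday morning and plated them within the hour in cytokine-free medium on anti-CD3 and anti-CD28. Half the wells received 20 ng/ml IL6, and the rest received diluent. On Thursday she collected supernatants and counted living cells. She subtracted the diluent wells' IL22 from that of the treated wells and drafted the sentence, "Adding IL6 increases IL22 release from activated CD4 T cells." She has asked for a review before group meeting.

Her comparison is the right one for that sentence.

The thing to ask about an experiment like this is what kept the cells alive. When T cells are carried in IL7, the supplement can potentially cooperate with IL6 even though the control wells show hardly any IL22. The subtraction then credits IL6 with their joint effect, and the remedy is to wash the cells and compare responses in the presence and absence of IL7. Her cells went directly from the spleen into medium without cytokines. There is no maintenance IL7 to remove, and she has no reason to add another arm.

She can finish the analysis in the ordinary way.

1. She should confirm that the ELISA standards behaved properly and that the treated samples fall within their range, then apply any dilution factors.
2. She should average replicate wells for each mouse and condition, since wells from one spleen are not independent observations.
3. For each mouse, she should take the IL6 mean minus the diluent mean.
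4. She should express IL22 per living cell and take the same difference. IL6 can affect T cell survival, and three days is long enough for cell numbers to diverge.
5. She should show the paired values for every mouse and give the mean difference with a confidence interval.

The activating antibodies were present throughout, but her wording already covers them by specifying activated cells. Provided that the increase is consistent among mice and remains after allowing for cell number, she can present the sentence as written.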